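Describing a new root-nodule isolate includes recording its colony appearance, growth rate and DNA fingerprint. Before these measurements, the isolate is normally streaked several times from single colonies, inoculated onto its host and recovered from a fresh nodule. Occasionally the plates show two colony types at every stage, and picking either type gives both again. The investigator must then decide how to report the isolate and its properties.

Most people would streak once more and, on seeing both types again, call the strain dimorphic. Yet different bacteria can stay attached, probably in clumps, and found one well-isolated colony. They can also share a nodule, even when one cannot nodulate. Neither check proves purity, so handle the culture as a suspected mixture.

1. Run BOX-PCR on at least three independent cultures. Marked disagreement suggests a mixture, but one variable band means little.
2. Suspend a single colony in buffer containing sodium deoxycholate and vortex at maximum speed for a full five minutes. This is the decisive step, because everything afterwards depends on separated cells. No concentration is established, so test a dilute series beside a detergent-free control. Choose a level that both types survive, since killing one would look like purification.
3. Plate dilutions and incubate for at least a week. Fast growers appear in about two days, whereas bradyrhizobia need five or more. Pick several colonies of each type.
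4. Check that every line now gives one morphology and a reproducible fingerprint.
5. Inoculate plants with each line separately, and include uninoculated controls. A pure nodulating line should return only its own type. Retain non-nodulators as possible companions.
6. Identify the lines by 16S rRNA sequencing, supported by housekeeping genes or MALDI-TOF. Compare their fingerprints, since partners can belong to one species, and test unexpected nodulators for nodC and nifH.

Report true-breeding, genetically distinct lines as co-isolated strains, and repeat all measurements made on the parent culture. Consider dimorphism if the types match genetically, especially when thoroughly dispersed cells still produce both. Until then, record two colony types with purity unresolved.

The evidence for this procedure is limited. The frequency of such mixtures and the mechanism of association are unknown, and deoxycholate has not been shown to outperform other detergents or vortexing alone. Your detergent-free control will indicate whether it helps.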